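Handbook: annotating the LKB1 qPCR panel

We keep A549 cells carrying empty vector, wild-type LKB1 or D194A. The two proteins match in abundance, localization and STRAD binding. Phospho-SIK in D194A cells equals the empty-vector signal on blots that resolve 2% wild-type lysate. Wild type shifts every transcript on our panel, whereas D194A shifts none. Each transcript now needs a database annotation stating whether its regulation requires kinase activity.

Annotate these transcripts as kinase-dependent using the existing lines.

1. Accept D194A as the inactive control, because it has no detectable activity in a sensitive assay in these cells. Misreadings arise with partly active alleles such as K78I, whose roughly 10% activity can restore transcription and anti-PD-1 sensitivity without curbing tumor growth. That concern is absent here.

2. Calculate (D194A − empty vector)/(wild type − empty vector) from log expression, so that transcripts share a scale.

3. Record values near zero as requiring catalysis, since normal localization and binding argue against structural damage.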